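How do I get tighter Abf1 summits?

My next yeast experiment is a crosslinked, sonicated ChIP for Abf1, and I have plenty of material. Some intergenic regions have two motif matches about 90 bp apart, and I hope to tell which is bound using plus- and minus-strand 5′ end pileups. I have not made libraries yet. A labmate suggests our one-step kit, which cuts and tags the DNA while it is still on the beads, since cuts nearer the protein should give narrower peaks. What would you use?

Use adapter ligation on the eluted, purified DNA, after end repair and A-tailing. Your labmate's kit uses Tn5 tagmentation, which can actually worsen resolution. It tends to favor longer fragments and scatters both strands' 5′ ends on both sides of the site, probably because Tn5 holds cut pieces together through washing. That mechanism is unproven, but correcting for the 9 bp duplication won't unmix the strands.

Sonicate consistently short, ligate, and estimate each site as (plus mode + minus mode)/2. Measure your error at isolated motifs before trusting a 90 bp distinction.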